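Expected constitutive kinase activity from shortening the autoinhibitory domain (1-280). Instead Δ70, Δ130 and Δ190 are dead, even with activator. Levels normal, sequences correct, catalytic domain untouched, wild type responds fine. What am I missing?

All three cuts leave part of the domain behind. That remnant may misfold or inhibit the kinase despite normal protein levels, so removing it all could restore activity. Make Δ280 and two nearby endpoints in the predicted linker, and assay with and without activator against wild type and a kinase-dead control.

Also consider:

1. You may have removed the activator binding site while leaving an inhibitory segment within 191-280. Δ280 and the isolated catalytic domain should then be constitutively active. Run an activator pulldown on the existing constructs.
2. The N-terminus may support folding, dimerization or activation loop phosphorylation. Suspect this if the complete deletions are also dead, and compare solubility, size exclusion profiles and phosphorylation with wild type.
3. In a cell assay, you may have lost targeting, such as myristoylation. Check localization and assay immunoprecipitated protein.

Your current series can't show that the first 70 residues are required. If the N-terminus does prove essential, keep it and use small internal deletions or point mutations at predicted inhibitory contacts.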